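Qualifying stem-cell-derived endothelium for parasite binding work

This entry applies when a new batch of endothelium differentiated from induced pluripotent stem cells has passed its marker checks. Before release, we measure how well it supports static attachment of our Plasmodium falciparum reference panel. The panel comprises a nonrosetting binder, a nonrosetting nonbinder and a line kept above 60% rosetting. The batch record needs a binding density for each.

1. Prepare chamber slides of the new batch and of reference endothelium, so that a batch failure can be distinguished from an assay failure.
2. Start the rosetting line as synchronized, unpurified rings. Mature cells are probably screened by their rosette partners, and purifying them produces aggregates that bind poorly.
3. Apply 500 µL per well at 5% parasitemia and 1% hematocrit. Omit heparin supplements, which can inhibit attachment.
4. Culture overnight at 37°C in 5% CO₂ until pigment appears. The parasites thus express PfEMP1 while already resting on the monolayer.
5. Hold the dechambered slide face down on spacers in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes. Gravity clears free cells while sparing weak bonds that rinsing would break.
6. Fix with 2% glutaraldehyde for an hour, stain with Giemsa and record cells per mm² from at least ten preassigned fields, because binding is patchy.
7. Run the whole panel from trophozoites too, with matching washes. The approach is inconsistent between laboratories and needs local validation on this material before you reject a batch.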